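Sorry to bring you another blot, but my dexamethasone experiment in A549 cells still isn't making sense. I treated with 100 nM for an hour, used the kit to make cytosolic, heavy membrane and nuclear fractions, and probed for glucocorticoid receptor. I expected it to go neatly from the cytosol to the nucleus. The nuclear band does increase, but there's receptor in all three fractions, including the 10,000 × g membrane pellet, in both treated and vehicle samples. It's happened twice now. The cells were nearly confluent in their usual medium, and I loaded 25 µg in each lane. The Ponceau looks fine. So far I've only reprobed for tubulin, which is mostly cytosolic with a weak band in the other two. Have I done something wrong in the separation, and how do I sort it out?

Probably not. The nuclear increase shows that the dexamethasone worked, and receptor in all three fractions is common. Some leaks from nuclei during lysis, and a mitochondrial pool is well described. Your weak tubulin bands do suggest a little cytosolic carryover or some unbroken cells.

1. Reprobe for lamin B1 or histone H3, TOM20 and LDH, which is a better soluble marker than tubulin. Avoid transcription factors as nuclear controls, since several also reach mitochondria.

2. If the pellets contain LDH, check lysis with trypan blue and wash them twice. If the membranes contain nuclear markers, lyse more gently and repeat the low-speed spin. Receptor well in excess of either contaminant is probably membrane associated.

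3. Repeat at 70 to 80% confluence after 24 hours in charcoal-stripped serum, because ordinary serum steroids can raise baseline nuclear receptor. Keep dexamethasone in the treated samples' washes and work quickly on ice.

4. Load equal cell equivalents alongside whole lysate. Loading 25 µg everywhere exaggerates the small membrane fraction, which may hold only a few percent of the receptor. You can check this today by multiplying each band's signal per microgram by that fraction's total protein yield.

If you only need to demonstrate nuclear translocation and the blot stays ambiguous, immunofluorescence on fixed cells should show it clearly at this dose and time.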